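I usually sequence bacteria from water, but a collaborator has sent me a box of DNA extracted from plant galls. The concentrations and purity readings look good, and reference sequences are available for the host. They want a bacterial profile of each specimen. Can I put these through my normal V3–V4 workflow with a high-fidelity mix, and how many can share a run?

Your normal workflow would mostly sequence chloroplast. Use the host's organelle references to find a reverse primer whose last base pairs with bacteria but not chloroplast. This can suppress chloroplast almost completely, with no blocker needed.

Above all, keep that base intact. High-fidelity enzymes generally excise it, restoring host amplification, so specify a phosphorothioate bond between the two 3′-most bases at the outset, or switch to non-proofreading Taq. The evidence is not unanimous, but one unexplained grapevine exception is no reason to skip protection.

Check bacterial coverage in a database, disallowing mismatches in the final five positions. Losing essential groups, such as Cyanobacteria if your collaborator needs them, or finding no host mismatch rules this approach out.

Then test it yourself by sequencing representative extracts with each reverse primer, counting bacteria and both organelles separately. Only if chloroplast collapses should you anticipate 30–90% bacteria and a largely mitochondrial remainder, a tentative range specific to grapevine galls.

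Pool R × f / (D × s) samples, where R is usable pairs, f the lowest pilot bacterial fraction, D the required depth and s your allowance for uneven pooling.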